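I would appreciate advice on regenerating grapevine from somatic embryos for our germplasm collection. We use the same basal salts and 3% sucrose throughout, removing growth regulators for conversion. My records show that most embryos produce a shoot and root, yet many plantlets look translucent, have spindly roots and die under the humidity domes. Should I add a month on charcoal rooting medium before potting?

Test the conversion sugar before adding another stage. A sugar that maintains embryos well can still produce poor roots, and recording only root presence conceals this. Black pepper illustrates the risk: sucrose leaves weak taproots that charcoal rooting does not reliably rescue, while glucose gives plantlets fit for direct potting. Support for that is limited even in pepper, and grapevine may respond differently, since some species do best with sucrose or maltose.

1. Maintain your stock cultures as usual.
2. Make three conversion media differing only in sugar, using glucose, sucrose or maltose at 30 g/L.
3. Distribute counted embryos of similar maturity among at least three vessels per medium.
4. Grade the plantlets for main root thickness, lateral roots and translucency.
5. Acclimatize them identically, keeping track of their source vessels.
6. Multiply the fraction converted by the fraction surviving, and adopt the medium with the best product.

Equal weights of these sugars are not all equimolar, so add molarity-matched controls if you want to investigate osmotic effects. Reserve charcoal medium for plantlets that still root poorly.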